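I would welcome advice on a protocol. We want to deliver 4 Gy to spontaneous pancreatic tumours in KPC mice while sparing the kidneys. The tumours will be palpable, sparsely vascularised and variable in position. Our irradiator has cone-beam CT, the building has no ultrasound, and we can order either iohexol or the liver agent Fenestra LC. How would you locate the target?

Start from the fact that your target is likely to run behind normal tissue. If you test something impaired on a healthy timetable, you can mistake its lag for a complete defect. In some mutant mice, for instance, an implantation signal seems useless on the standard day but works the next, once the uterus has caught up.

Your equivalent would be to inject each agent into a vein, scan promptly, and reject both. You would be right about intravenous iohexol, which is gone in minutes, and its intraperitoneal use needs the ultrasound you lack. But you would lose your best option.

Poor perfusion does not stop Fenestra LC from gathering in KPC tumours over a day, though we don't know what holds it there. Inject the supplier's dose intravenously 24 hours ahead, then scan at 60 kV and 0.8 mA with 1440 projections. Find the unevenly bright mass, separate it from liver and spleen by anatomy, and include its darker parts. Experience is limited, so verify your first few by dissection.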